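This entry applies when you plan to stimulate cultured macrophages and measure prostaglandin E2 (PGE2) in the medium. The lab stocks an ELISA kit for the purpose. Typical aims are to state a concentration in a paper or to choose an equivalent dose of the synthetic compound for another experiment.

1. Decide whether you need a concentration. ELISA suffices for large rises and falls, but can read notably above LC-MS/MS. This is established for one kit with mouse bone marrow-derived macrophages after 24 hours of Pam3CSK4. Other labs' results are mixed, so check your system.
2. Snap-freeze duplicate portions of three or four stimulated supernatants immediately, so both methods receive identical material.
3. Include stimulated, indomethacin-treated supernatant with and without verified PGE2 near your sample level. The methods' accuracy has not been compared here, so both need a known target.
4. For LC-MS/MS, add 2.1–2.9 ng of PGE2-d4 per mL before extraction to track losses. Separate PGE2 chromatographically from PGD2, since their masses match. Quantify PGE2/PGE2-d4 against concurrent standards.
5. Subtract unspiked from spiked readings. If either method misses the added amount, recalibrate it with verified PGE2 in matching medium and repeat.
6. When both recover the spike, compare the samples. Agreement clears ELISA for that kit, cell type and treatment. If ELISA is consistently higher, report concentrations from LC-MS/MS.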